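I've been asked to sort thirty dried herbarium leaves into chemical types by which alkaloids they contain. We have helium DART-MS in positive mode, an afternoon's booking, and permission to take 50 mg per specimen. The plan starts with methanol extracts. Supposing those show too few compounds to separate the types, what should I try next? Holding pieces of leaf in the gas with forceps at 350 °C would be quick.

Dropping the extraction changes what sits in the stream: it would now be a brittle solid, just upwind of an opening. Hot, moving gas weakens such material and carries off whatever breaks loose. Anything that lodges downstream can keep giving signal long after its source has gone.

I'd expect that of a powder, but a dried leaf in forceps can scorch and shed into the inlet too. Crumbs of one specimen could lend their alkaloids to the next, and I'd merge types that really differ, while burning irreplaceable material.

So direct analysis is worth trying, with the leaf enclosed in filter paper, which holds solids back and lets desorbed compounds out. Wearing gloves, I'll fold a 7 cm disc in half twice, put 10 mg in the cone's tip, and clamp it shut with the tip on the gas axis. I'll start at 350 °C for 30 seconds. Minor ions may weaken, so I'll first check on spare leaf that they exceed a signal-to-noise ratio of 3. Empty cones will go first and after strong specimens.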